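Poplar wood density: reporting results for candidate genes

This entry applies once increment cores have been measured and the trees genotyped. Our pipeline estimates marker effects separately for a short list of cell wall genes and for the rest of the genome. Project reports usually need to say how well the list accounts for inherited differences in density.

1. Tabulate BayesRC counts by class and effect size, because tiny effects are the most easily misplaced onto linked, unlisted markers.
2. Simulate density on our trees' genotypes, matching heritability, with only listed variants causal. Refit replicates. This step matters most, since a complete list can leak hundreds or thousands of effects.
3. Repeat with increasing shares of unlisted causes, because outside effects may also be real.
4. Report each scenario reproducing your table, as several may fit. If the list-only scenario does, the counts demonstrate no omission, though they cannot exclude one.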